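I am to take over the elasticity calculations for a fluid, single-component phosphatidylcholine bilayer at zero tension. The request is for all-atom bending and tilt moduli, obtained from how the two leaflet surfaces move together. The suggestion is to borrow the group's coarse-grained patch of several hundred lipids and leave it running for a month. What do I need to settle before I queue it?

I need to know whether that patch gives me enough points to fit. Its side L fixes the wavevectors at (2π/L)√(i² + j²), for integer i and j, and a month of running won't add any.

Only those below 0.9qd count, qd being where the leaflets lose step. For DPPC near 320 K, it is about 1.1 nm⁻¹ in MARTINI and 0.8 in CHARMM36. Lipid count goes as 1/qd², so equal coverage costs nearly double. I should anticipate something similar and measure it for our system.

I'll take an all-atom pilot, form C(q) = Re⟨h₊(q)h₋(q)*⟩ from the leaflet heights, and fit both moduli and qd within that window using L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴]. I want four distinct nonzero magnitudes at the very least, and moduli that survive changes of time block and cutoff.

If the patch passes, I keep it. Otherwise I rebuild, with 1,800 lipids as an opening bid if ours is CHARMM36 DPPC. The pilot goes in the queue first.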